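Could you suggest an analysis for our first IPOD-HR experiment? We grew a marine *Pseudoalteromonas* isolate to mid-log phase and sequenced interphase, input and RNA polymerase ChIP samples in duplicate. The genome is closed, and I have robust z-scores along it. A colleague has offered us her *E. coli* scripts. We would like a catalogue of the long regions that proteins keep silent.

Those scripts come from a species whose H-NS domains score positive, and your isolate's may not. IPOD measures recovery at a phenol-chloroform interphase, and some bound DNA is depleted there, including Rok domains in *Bacillus subtilis*. An enrichment search misses such regions at any cutoff, so search in both directions.

Make 256 bp and 512 bp smoothed tracks. Start a domain wherever the 512 bp track's median across at least 1,024 bp exceeds the 90th percentile of the 256 bp track. Grow it while the median stays above that cutoff, without crossing zero. Then negate your scores, derive a fresh cutoff, and build a second list.

Each negative domain must already be depleted relative to input before polymerase subtraction, since subtraction can dig troughs at busy genes. For both lists, demand little polymerase, agreement between duplicates, and good uniquely mapped input coverage.

Finally, test each list for AT content and mobile elements against randomly placed intervals of equal length. That suggests which carries your silencer, although confirmation needs binding or deletion data.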